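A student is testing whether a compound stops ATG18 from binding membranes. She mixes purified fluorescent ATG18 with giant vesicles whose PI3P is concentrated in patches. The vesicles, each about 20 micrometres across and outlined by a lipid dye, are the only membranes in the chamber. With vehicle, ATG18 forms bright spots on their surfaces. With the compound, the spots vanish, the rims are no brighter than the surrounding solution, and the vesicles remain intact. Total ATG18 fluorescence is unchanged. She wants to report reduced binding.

Every membrane in this chamber is large enough to see and is marked independently of the protein. The importance of that follows from how the image forms.

A pixel records detector background, free protein and any bound protein within the focal volume. Inside a cell, that volume may hold many tiny membranes. Protein spread across them gives the same haze as free protein, so lost puncta call for fractionation and a separate ATG8 lipidation measurement before the blocked step is named. Here there are no unseen membranes to carry such a pool. Bound protein must lie on a dye-marked rim, and ordinary image analysis can measure it.

1. Image both conditions with identical, nonsaturating settings, and subtract the background measured with vesicles but no protein.

2. Trace each vesicle's equator in the lipid channel, so that vesicles without ATG18 spots are included.

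3. Average the ATG18 intensity around the entire rim and call it R. This includes bound protein whether it is clustered or evenly spread.

4. Measure the nearby solution intensity, S. Free protein contributes some fraction k of this to the rim pixels. Obtain k as R/S for a nonbinding fluorescent protein imaged in the same way.

5. Since R is the sum of the bound and free contributions, calculate the bound signal as B = R − kS.

6. Average B over the vesicles in each chamber, then divide the compound value by the vehicle value. Repeat with independent preparations to estimate the uncertainty.

If the protein had merely spread out from the patches, the average rim signal would be preserved. Rims that fade to the level of the solution or below, with vesicles intact and total fluorescence steady, show that less protein is bound. She can report reduced membrane binding directly from her images, using the ratio from step 6 to state its size.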